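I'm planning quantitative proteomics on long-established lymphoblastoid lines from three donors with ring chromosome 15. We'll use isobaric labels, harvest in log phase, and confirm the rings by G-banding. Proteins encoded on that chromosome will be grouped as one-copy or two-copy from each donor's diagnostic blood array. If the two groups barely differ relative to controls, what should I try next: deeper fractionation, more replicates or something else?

Look at how the groups are defined. You are carrying a description of a circular chromosome across a long history of cell division. A ring need not survive that history unchanged, probably because recombination between its two copies can tie them together, so that separating them breaks or loses them.

This is a known difficulty in iPSCs, where a ring can be visible in all metaphases while the culture lacks large parts of it, even though the donor's fibroblasts are stable. That evidence is limited, and for your lines it gives only grounds for suspicion. Still, new losses would put one-copy genes in your two-copy group, while replacement of the ring by a second normal homologue would do the reverse. Both shrink the difference and resemble protein buffering. Extra replicates would just measure the wrong groups more precisely.

Your next step should be to measure copy number in each line at the passage used for proteomics, since the blood array and banding can't establish it. Freeze part of every protein harvest for a copy-number array with SNP probes. From each segment's log2 ratio L, calculate C = 2 × 2^L, allowing for signal compression using regions of known dosage. For a simple loss, about 2 − C of the cells are affected, so C = 1.6 means roughly 40%. Check for chromosome-wide loss of heterozygosity too. Then regroup the proteins by those DNA values, never by their own abundance, and repeat the comparison with gains and intermediate segments set aside.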